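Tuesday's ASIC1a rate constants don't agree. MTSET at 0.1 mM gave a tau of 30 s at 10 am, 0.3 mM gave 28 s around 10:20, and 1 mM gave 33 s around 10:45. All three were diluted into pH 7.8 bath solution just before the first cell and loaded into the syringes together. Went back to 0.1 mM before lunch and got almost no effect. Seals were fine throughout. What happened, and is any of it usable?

Your MTSET almost certainly hydrolysed in the syringes. Its half-life is roughly ten minutes in slightly alkaline solution at room temperature, and each increase in concentration happened to just about cancel the loss since the previous cell.

The numbers fit well. Taking k as 1/(tau × nominal concentration) gives about 330, 120 and 30 M⁻¹ s⁻¹. That is a 2.8-fold fall at 20 minutes and an elevenfold fall at 45, both matching a half-life near 13 minutes. After two hours, well under 1% would remain, which explains the failure before lunch. Slow perfusion or a rate-limiting conformational change could also give a constant tau, but neither would make 0.1 mM stop working.

The first cell is usable as a lower bound of about 330 M⁻¹ s⁻¹. If the solution was already 13 minutes old, the true value would be about double that. I wouldn't publish corrected rates for the others, since the correction would come from those same three cells. Their final extents of modification should still be usable if they reached a plateau, and the last cell is a handy indication that rundown and hydrolysis products do little by themselves.

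Next time, make a 100 mM stock in cold water, keep it on ice, and replace it every couple of hours or thaw single-use aliquots. Let the powder warm up before opening so that it stays dry. Dilute into bath solution only once you have a stable baseline, flush the line through, and apply at a fixed delay of a minute or two. Reagent left in the tubing decays too, so flush before every cell.

Repeat with 0.03, 0.1 and 0.3 mM in shuffled order, since fresh 1 mM should give a tau of three seconds or less and may be hard to resolve. Plot 1/tau against concentration and take the slope as your rate constant. Finish with a fresh repeat of the first concentration to confirm that the drift has gone.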